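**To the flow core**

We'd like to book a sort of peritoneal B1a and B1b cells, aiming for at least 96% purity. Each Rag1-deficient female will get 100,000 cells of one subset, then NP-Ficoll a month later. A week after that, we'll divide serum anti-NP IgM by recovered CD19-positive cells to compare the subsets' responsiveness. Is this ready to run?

**Reply**

The sort is, but the analysis needs a change. Your denominator assumes that everything recovered is still the kind of cell you injected. Over weeks, a population's makeup can shift, and a total conceals this. For illustration, a 3% contaminant that expands ten times more than its neighbours reaches 24%.

Mice given B1a cells sometimes finish with plenty of B1b cells as well, whether by such outgrowth or by losing CD5. Their antibody can match the B1b group's, and your ratio could make unequal subsets look equivalent. Not every lab finds this, so treat it as something to test.

Please extend the endpoint panel to CD19, IgM, IgD, CD43, CD23, CD5 and a viability dye. We'll identify B1 cells first and apply CD5 last. Bring a counted lavage from every mouse, labelled to match its serum, so we can calculate both subset numbers. Then plot anti-NP IgM against each. Titers that track B1b numbers in both groups would implicate CD5-negative cells, provided that total B1 number doesn't predict them equally well.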